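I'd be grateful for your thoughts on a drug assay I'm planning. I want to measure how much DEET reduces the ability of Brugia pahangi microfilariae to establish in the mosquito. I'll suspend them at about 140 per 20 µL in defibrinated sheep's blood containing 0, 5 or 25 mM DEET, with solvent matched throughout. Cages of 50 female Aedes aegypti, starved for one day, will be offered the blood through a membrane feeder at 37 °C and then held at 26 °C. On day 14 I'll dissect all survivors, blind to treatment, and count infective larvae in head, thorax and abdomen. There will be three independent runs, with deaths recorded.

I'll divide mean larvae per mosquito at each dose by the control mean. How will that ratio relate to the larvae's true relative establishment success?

The day-14 burden depends on how many microfilariae a mosquito swallows and what fraction develop, since they do not multiply in the vector. At 7 per µL, a full meal of roughly 2–3 µL delivers about 15–20, a partial meal fewer, and a refused meal none.

That makes equal feeding essential, and DEET is both a repellent and a feeding deterrent on contact. Your doses are about 0.1% and 0.5%, enough to expect fewer and smaller meals, especially at 25 mM. Solvent matching and blinding will not correct this, and dissecting all survivors counts unfed females as failed infections.

Your ratio will therefore probably understate relative establishment success, exaggerating DEET's effect. If intake halved and the parasites were unharmed, you would still get about 0.5.

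Keep only engorged females, dissect a sample from each cage immediately to count ingested microfilariae, and compare day-14 larvae per microfilaria ingested. If too few feed, expose the microfilariae to DEET, wash them and offer them in clean blood, which tests the effect of pre-exposure.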